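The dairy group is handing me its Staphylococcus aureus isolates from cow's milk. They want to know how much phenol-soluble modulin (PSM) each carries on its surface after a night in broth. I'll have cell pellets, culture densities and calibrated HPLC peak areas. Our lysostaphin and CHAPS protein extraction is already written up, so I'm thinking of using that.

A quick lysate figure could understate what these isolates carry. Overnight Newman cultures give up less PSM after lysostaphin and 2% CHAPS than after washing intact. For milk isolates that isn't established, so I'll check matched pellets with and without enzyme, both finished in 2% CHAPS.

For the measurement itself, I'll vortex undigested cells from 5 ml in 300 µl of 6 M guanidine hydrochloride for 10 minutes, then spin at 20,400g for 5 minutes. I'll quantify the supernatant by HPLC and send the group extractable surface PSM values.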